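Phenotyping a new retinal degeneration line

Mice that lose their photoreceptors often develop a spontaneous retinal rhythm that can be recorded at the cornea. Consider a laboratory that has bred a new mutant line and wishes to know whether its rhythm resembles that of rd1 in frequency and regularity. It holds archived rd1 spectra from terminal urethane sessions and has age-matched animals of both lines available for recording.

Record both lines afresh under ketamine/xylazine, without benzodiazepines, and compare peak centres and half-maximum widths. The archive is an unsuitable reference because urethane reshapes the rd1 peak into a line about 1 Hz wide at 7-8 Hz. With ketamine/xylazine it spans about 5 Hz and lies at 10-15 Hz, a frequency that agrees with isolated retina and persists under paralysis and ventilation. Mixing anaesthetics could therefore pass off a drug effect as a genetic one. The evidence is sparse, and the new line may respond differently, so no fixed correction is safe.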